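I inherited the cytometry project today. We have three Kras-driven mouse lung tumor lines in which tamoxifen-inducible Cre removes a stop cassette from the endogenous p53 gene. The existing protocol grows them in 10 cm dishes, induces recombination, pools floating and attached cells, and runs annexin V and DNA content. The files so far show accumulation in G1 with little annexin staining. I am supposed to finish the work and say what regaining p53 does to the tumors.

A death measurement reflects the conditions in which the cells were grown. Kras-driven lung tumor cells can survive p53 restoration on plastic yet undergo apoptosis in Matrigel, as they do in animals. Collecting floaters cannot recover deaths that never happened, and a staurosporine tube would only validate my staining. So I need 3D cultures as my main experiment, with dishes for reference.

I'll embed about 5,000 cells per coverslip chamber in chilled 3:2 Matrigel and medium, gel it at 37°C, and feed it, tuning the density to keep colonies distinct. After roughly 48 hours I'll start vehicle or 100 nM 4-hydroxytamoxifen, refreshed daily, and verify recombination in both formats. Cells with Cre but no restorable allele will control for drug and Cre toxicity.

I'm tempted to put everything through the cytometer, but releasing colonies could discard the dead cells. At 72 hours I'll instead image undisturbed gels with calcein AM and ethidium homodimer, taking dead / (live + dead) over several planes.

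Sister gels get an hour of 2% paraformaldehyde and an hour of 1% glutaraldehyde. Then I'll quench, check autofluorescence, permeabilize, block, and leave them overnight in anti-cleaved caspase-3, initially at 1:200.

Flow is still useful for arrest. I'll pulse other wells with EdU, dissolve the matrix in cell recovery solution at 4°C for 45 minutes, and trypsinize.

For all three lines, each format gets compared with its own vehicle. I need both more dead cells and more caspase staining to write "apoptosis," and death restricted to the middles of large colonies won't count. Arrest may well accompany it. If the formats disagree, I'll label and show both, and request tumor sections for TUNEL and Ki67.

I shouldn't promise a difference. The idea comes from a single mouse system, its mechanism is unsettled, and other groups' experience is mixed. The parallel dishes will tell me whether it applies to ours.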